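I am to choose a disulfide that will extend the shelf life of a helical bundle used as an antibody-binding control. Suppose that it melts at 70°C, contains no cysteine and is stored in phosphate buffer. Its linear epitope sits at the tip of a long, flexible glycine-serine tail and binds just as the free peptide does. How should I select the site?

Mispairing with existing cysteines is the obvious worry, but there aren't any. What gives me pause is choosing by structure when I care about function, since an early sign can survive a later failure. Two neuronal fusion proteins can still signal their association when transmitter release is blocked.

In grafted bundles, stable helices probably can misposition a motif, and tying their far ends can improve affinity over tenfold, beating nearby crosslinks. That requires the helices to govern the motif's shape. Mine don't: the tail uncouples them, and the epitope already behaves as a free peptide.

I'll therefore choose as usual, taking an interhelical pair with Cβ atoms 3.5–4.5 Å apart and good disulfide geometry, and judge it by storage stability.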